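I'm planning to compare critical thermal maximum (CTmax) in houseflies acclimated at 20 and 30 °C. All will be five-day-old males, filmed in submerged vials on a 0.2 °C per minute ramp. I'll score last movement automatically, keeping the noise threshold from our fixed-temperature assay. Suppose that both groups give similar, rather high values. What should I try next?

Best answer. Mixed ages or sexes could blur a difference, but yours are matched. Consider instead that you keep only the final detection, judged against background measured elsewhere. When background is underestimated, that detection may belong to the apparatus, and unlike subjects end up looking alike.

Flicker across the rack could give both groups the same late endpoint, so you would wrongly dismiss acclimation.

On a ramp, a static threshold can inflate CTmax even if it makes static knockdown much too early. False detections after coma probably outweigh missed twitches, though evidence is thin, so determine the direction for the ramp itself. Reset the threshold using dead flies taken through a whole run, and compare automated with manual endpoints in a subset of each group. Then rescore your videos for the last crossing of the vial's midline, which can expose acclimation effects that last movement hides. Use the body centre for both software and observer, and report how many flies never cross.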